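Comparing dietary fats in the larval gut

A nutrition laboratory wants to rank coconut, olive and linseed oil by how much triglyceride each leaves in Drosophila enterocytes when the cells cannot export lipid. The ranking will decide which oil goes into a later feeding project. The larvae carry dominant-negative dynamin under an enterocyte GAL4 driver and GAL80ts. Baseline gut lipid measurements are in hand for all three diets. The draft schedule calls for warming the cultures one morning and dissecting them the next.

The ranking depends on sampling while lipid is still retained, which means about 6 hours of induction. With dynamin inhibited, droplets increase by 3 hours and crowd the posterior midgut by 6, but they are strongly reduced by 24. Uptake may eventually fail along with export, although this is untested. A next-day ranking could therefore reflect how far each gut has emptied.

These timings rest on qualitative images of second instars, and diet may shift them. For each oil, stain guts with Nile red at 0, 3, 6, 9, 12 and 24 hours after transfer from 18°C to about 29°C, alongside shifted driver-only larvae. Select the earliest time at which loading resembles lipophorin knockdown. If the diets need different times, report that, because duration then also affects the ranking.

For the main collection, use prewarmed food and stagger transfers to keep induction time exact. Assay spare guts to scale the internal standard, normalise triglyceride to polar lipid, and stain siblings to confirm retention. Compare each oil with its own control before ranking them.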